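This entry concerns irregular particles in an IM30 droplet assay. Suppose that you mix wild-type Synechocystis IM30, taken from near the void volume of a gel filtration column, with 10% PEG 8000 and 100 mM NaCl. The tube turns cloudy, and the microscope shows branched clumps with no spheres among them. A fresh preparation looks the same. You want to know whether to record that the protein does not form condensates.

The telling detail is the early elution, which fits IM30 being assembled into large barrels. In that state it aggregates in PEG and salt, however fresh the preparation. Once disassembled, it forms spherical droplets, so the clumps do not justify a negative entry.

1. Retest with 3 M urea in the final sample. This is the change that matters most. It largely disassembles the barrels while leaving the helical hairpin core folded. The other final concentrations are 32 µM protein, 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% (w/v) PEG 8000.

2. Prepare all stocks in that HEPES buffer. For 100 µL, start with 40 µL of 80 µM protein premixed in 4 M urea. Add 17.5 µL of 8 M urea, 12.5 µL of buffer, 5 µL of 2 M NaCl and finally 25 µL of 40% PEG. The premix contributes 1.6 M urea and the extra stock contributes 1.4 M. Relying on this volume of premix alone would leave you well short.

3. Set up protein controls in buffer alone, in urea alone, and in PEG and salt without urea.

4. Measure turbidity at 350 nm after five minutes. A rise can come from either aggregates or droplets.

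5. Classify each sample by differential interference contrast microscopy after fifteen minutes. Expect spheres in the complete mixture and irregular aggregates in PEG and salt without urea.

6. Cross-check with the assembly-defective mutant IM30* in the same PEG and salt. Omit urea, which weakens its condensation. Use this mutant for any further mapping of conditions, bearing in mind that it needs crowder and at least 10–25 mM NaCl.

Spheres in urea do not demonstrate a liquid state, nor do they show that IM30 puncta in cells are condensates. When the urea sample and the mutant both give spheres, record that IM30 aggregates when assembled and forms droplets in vitro when disassembled.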